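"No dead neurons, so no damage" would be the wrong reading of young adult APOE4 worms. Their egg-laying neurons persist, but the axons develop hooks and kinks, nobody knows why, and egg laying often fails.

"No ruined monolayer, so no infection" is wrong too. A mild Newcastle disease vaccine vector can infect some cells with hardly a visible trace, and gets undercounted. Both scores wait for an outcome that the process needn't reach.

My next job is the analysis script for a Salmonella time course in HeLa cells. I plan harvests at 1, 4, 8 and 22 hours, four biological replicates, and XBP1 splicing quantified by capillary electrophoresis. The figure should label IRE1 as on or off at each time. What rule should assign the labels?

Any cutoff would also wait for a later outcome, and so turn unfinished responses into negatives. Spliced XBP1 is my dead neuron or ruined monolayer, in logic though not mechanism. It appears only if RTCB ligates the cut RNA. Infection can leave splicing flat while phosphorylated IRE1 drives JNK, conceivably because RTCB falls, so I'd print "off" too often. The literature is divided, so I must check our cells.

Flat splicing alone gets the label "undetermined". I'll add lysates with phosphatase inhibitors from the first hour, for phospho-Ser724/total IRE1, RTCB and phospho/total JNK. Phosphorylation reproducibly above matched mock earns "active", with splicing in its own row. Only when both are flat, with working controls, will I print "no detectable activation".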